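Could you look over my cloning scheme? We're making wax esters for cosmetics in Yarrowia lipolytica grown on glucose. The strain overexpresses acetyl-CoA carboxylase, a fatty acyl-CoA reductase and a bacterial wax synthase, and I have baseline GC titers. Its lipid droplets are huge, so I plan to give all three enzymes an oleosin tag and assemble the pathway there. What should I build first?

Your three oleosin fusions would all be drawing on the same droplet surface. Anchored proteins appear to compete even when droplets are enlarged, so tagging the carboxylase might push off an enzyme that actually benefits from being there.

Build a strain with only the wax synthase anchored. Its fatty alcohol substrate favors oil much more than the charged CoA substrates upstream do. Try it facing inward and outward, using one-armed hairpins with intact hinges at a terminus the synthase tolerates. Confirm targeting under the microscope and sidedness by protease protection. Afterward, test the upstream enzymes individually, facing the cytosol.

Stack only those fusions that raise wax titer, and make the top single fusion your benchmark. A pair can beat your baseline while still being a step backward. Blot each protein in the single and paired strains. Lower abundance in the pair points toward competition.

This guidance comes from a few pathways in baker's yeast, and findings elsewhere are mixed, so you need that side-by-side test in Yarrowia.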